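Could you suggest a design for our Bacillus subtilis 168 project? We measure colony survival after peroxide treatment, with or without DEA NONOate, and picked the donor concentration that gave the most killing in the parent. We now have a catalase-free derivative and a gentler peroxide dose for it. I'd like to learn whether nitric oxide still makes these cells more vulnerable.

Reduce the donor as well. In E. coli, sensitization through blocked respiration saturates at low NO, while excess NO protects, so the parent's best dose can conceal that pathway once catalase is deleted. This may not carry over to Bacillus, so check directly. Find the lowest donor dose that stops oxygen consumption. Test that, about twice and five times that, and your original dose, across several peroxide levels around the bacteriostatic one. Include untreated and single-agent controls. A combined surviving fraction reproducibly below the product of the single-agent fractions shows sensitization, even if your original dose shows none.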